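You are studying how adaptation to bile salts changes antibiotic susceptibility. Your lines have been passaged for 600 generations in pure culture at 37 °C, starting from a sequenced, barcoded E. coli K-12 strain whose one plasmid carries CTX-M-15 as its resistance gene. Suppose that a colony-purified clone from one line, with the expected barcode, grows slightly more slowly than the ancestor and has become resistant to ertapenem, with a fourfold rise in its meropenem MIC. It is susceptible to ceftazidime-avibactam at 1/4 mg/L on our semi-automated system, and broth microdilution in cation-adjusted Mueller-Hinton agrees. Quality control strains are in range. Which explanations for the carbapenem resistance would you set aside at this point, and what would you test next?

An MIC reflects how much active drug reaches its targets, so slower entry can look just like faster destruction. Your clone already makes CTX-M-15, which hydrolyses ertapenem weakly, and that can be enough once entry slows. Bile salts could well select for a less permeable outer membrane, and the modest meropenem shift and slower growth would both fit.

The ceftazidime-avibactam result argues against a metallo-beta-lactamase, which avibactam would not inhibit. It cannot exclude KPC or OXA-48, since producers of either usually test susceptible. What makes those implausible is the history. A sequenced strain in pure culture has no donor for such a gene, and the expected barcode in a purified clone makes a contaminant very unlikely. I would set acquired carbapenemases aside without running a panel.

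I would also drop testing error, because two methods agree and your controls are in range. A slight growth defect should, if anything, make the clone look more susceptible in a turbidity reading.

Could CTX-M-15 itself have become a carbapenemase? That is a much harder evolutionary step than breaking a porin or its regulator, and nothing here requires it. Altered penicillin-binding proteins are unlikely for a similar reason. Bile may well have increased AcrAB-TolC efflux, but efflux alone does little to carbapenems in E. coli. Extra copies of the CTX-M-15 gene remain a credible contributor, because avibactam could still inhibit the additional enzyme and leave that MIC low.

My expectation is therefore reduced OmpC and OmpF function combined with the resident CTX-M-15. I would next sequence the clone against its ancestor, looking at ompC, ompF, their promoters and regulators such as envZ and ompR. Make sure the analysis detects insertion sequences, and use read depth to check for amplification of the beta-lactamase gene. I am very confident that no carbapenemase was acquired and fairly confident about reduced permeability, although one clone cannot show that bile was what selected it.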